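A band of free fluorescent protein on a blot shows that yeast has delivered tagged endoplasmic reticulum to its vacuole and digested it. DTT promotes this recycling but probably impairs digestion, leaving a misleadingly faint band.

Faintness also misleads when nematodes share a plate with a superoxide dye and the sulfide donor GYY4137. The donor seems to disable the dye, through unidentified chemistry. Both treatments affect something needed to produce the evidence.

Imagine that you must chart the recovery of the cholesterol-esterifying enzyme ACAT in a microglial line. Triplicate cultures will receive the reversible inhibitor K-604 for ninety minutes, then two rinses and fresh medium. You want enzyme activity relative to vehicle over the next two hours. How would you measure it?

Pulsing cells with labeled oleate also has a hidden requirement, and changing it would mimic a change in the target.

| Target | Signal also needs | Treatment's effect |
|---|---|---|
| Recycling | Digestion | Probably impaired |
| Superoxide | Working dye | Apparently quenched |
| Active ACAT | Nearby cholesterol | Increased |

The last entry has to be learned, since the analogies cannot supply it. Cholesterol builds up rapidly during inhibition, so the pulse overshoots vehicle and overstates recovery. Rinsing may separate a donor from a dye, but here it releases the burst.

Instead, make cholesterol equally abundant in every sample. Add 10 µL of CHAPS lysate to 100 µL of mixed micelles containing 1.8 mM cholesterol, and measure ester made from labeled oleoyl-CoA in ten minutes at 37°C. Earlier K-604 inhibition stays measurable after this dilution. Verify that in unwashed cells, then compare each washout sample with its time-matched vehicle.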